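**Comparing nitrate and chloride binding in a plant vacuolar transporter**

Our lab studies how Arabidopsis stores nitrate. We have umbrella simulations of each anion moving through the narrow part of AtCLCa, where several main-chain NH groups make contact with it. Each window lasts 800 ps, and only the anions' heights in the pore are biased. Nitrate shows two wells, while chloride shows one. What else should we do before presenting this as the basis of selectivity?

Find out what the side chains attached to those NH groups were doing. A side chain need never contact an anion to alter how its backbone binds one. If it turns over only occasionally, your two data sets may contain different accidental mixtures of conformations, and chloride's missing well could be an artifact. Overlapping position histograms would not expose this.

Trace the torsions of all lining residues through the windows, looking for infrequent jumps or shifts with loading. If you find one, the essential job is to redo each anion's calculation once per rotamer. Keep an identical dihedral restraint across each set, only strong enough to block jumps, and give each set its own WHAM analysis. Compare the wells of nitrate and chloride within the same rotamer.

To learn which rotamer each loading prefers, fix the occupancy and scan the torsion in 10° windows, initially at 20 kcal/mol/rad². Scans begun from different rotamers should agree.

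The counterpart of F357 in bacterial CLC-ec1 is a sensible suspect, but that coupling may not carry over to plants. Let your trajectories decide.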